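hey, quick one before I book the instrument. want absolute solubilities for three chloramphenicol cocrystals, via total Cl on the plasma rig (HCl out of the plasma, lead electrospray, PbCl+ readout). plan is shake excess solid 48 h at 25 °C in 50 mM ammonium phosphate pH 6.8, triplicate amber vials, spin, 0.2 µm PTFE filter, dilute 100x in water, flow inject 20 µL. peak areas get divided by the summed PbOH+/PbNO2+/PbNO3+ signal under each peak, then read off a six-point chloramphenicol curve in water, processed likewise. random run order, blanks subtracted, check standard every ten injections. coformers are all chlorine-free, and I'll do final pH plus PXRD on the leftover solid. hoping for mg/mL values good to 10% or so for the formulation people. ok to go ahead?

Your numbers rely on chlorine giving the same response in samples and standards, so I am tracing where those could differ. The plasma should largely erase molecular identity, and chlorine-free coformers add no signal of their own. Total chlorine would include degradation products, but chloramphenicol should be reasonably stable for 48 hours at pH 6.8 in amber vials. Filter losses should be small at these concentrations. Conversion to the parent drug could change which solubility you measure, but your PXRD will flag that.

The buffer is harder to dismiss. After dilution it is still 0.5 mM phosphate, and flow injection delivers it together with the analyte. Assuming a rough solubility of 2.5 mg/mL, you would have about 0.15 mM chlorine, so phosphorus is in roughly threefold excess. Although ammonium leaves easily, phosphorus should emerge from the plasma as oxyacids, which react readily with lead ions. They could consume the reagent ions that make PbCl+ and shift the balance among them. Your standards in water experience none of this.

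Would dividing by the summed reagent signal rescue it? That should help with spray drift and uniform depletion. However, PbOH+, PbNO2+ and PbNO3+ need not react equally with HCl or be depleted equally by phosphorus acids, and PbCl+ may itself be lost. The ratio could therefore undercorrect or overcorrect. Blank subtraction cannot repair a changed slope, and a check standard in water could pass all day while every sample carried a similar bias.

I think phosphate poses a real risk to your 10% target, though I cannot predict the size or direction of the error. Book the instrument, with one change: prepare the six calibrants, blanks and check standard in the same buffer diluted 100-fold, so that everything contains 0.5 mM ammonium phosphate. Keep the normalization and the rest as planned. With the matrix matched, I am fairly confident in the concentrations, which represent cocrystal solubilities wherever the leftover solid is still the cocrystal.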